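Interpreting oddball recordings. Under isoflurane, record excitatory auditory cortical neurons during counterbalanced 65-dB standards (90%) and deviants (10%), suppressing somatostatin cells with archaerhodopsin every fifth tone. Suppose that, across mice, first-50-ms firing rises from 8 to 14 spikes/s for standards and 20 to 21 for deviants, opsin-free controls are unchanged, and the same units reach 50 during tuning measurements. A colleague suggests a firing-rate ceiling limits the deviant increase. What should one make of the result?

Your colleague's idea is reasonable in principle, since a response near its maximum cannot show much disinhibition. To explain these numbers, though, the limit would have to sit near 21 spikes/s, and the same units reach 50. Giving deviants the same absolute increase as standards would take them to 26, and even the same 75% increase would take them only to 35. Both are comfortably within the demonstrated range. Provided the tuning rates come from a comparable window and anaesthetic state, a firing-rate ceiling is a poor explanation.

A subtler possibility is that the input driven by this particular tone is already maximal, even though the cell can fire faster. But removing inhibition should still raise the response to a fixed excitatory input while the cell has room to fire, so that would not by itself account for an increase of only 1 spike/s. Direct effects of light are addressed by your unchanged opsin-free controls, and counterbalancing deals with frequency preference.

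I would take the result as evidence that somatostatin cells preferentially suppress responses to the repeated tone, and so contribute to stimulus-specific adaptation under these conditions. Suppressing them adds 6 spikes/s to standards and 1 to deviants, narrowing the gap from 12 to 7. The usual index, the difference divided by the sum, falls from about 0.43 to 0.20. Some adaptation remains, which could reflect incomplete silencing or other mechanisms such as synaptic depression, so describe these cells as a contributor to it.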